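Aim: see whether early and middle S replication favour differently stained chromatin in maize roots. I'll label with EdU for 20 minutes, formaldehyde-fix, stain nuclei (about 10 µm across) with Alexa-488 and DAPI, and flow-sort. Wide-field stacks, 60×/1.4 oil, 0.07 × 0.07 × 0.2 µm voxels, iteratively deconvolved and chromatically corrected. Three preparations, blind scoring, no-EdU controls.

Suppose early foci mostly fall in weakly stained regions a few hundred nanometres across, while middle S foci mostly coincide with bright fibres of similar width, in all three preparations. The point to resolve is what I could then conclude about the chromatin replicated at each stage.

The obvious reading is that early S copies loosely packed chromatin and middle S copies more compact chromatin, since local DAPI brightness broadly follows DNA density.

Could blur or deconvolution create that pattern? This objective resolves roughly 0.25 µm laterally and 0.6 µm axially, and the voxels sample that adequately. The features are near the limit, so their exact widths are uncertain, but bright fibres and the gaps between them can be distinguished in nuclei this small. Blur would mix neighbouring compartments and tend to weaken the contrast. To manufacture it, processing would have to move EdU signal off fibres in early S and onto them in middle S, although both stages share the same dyes, optics and treatment. Chromatic correction addresses channel offsets, while the no-EdU controls check for background and bleed-through.

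The reading holds. Across three blindly scored preparations, early replication preferentially occurs in weakly stained, less condensed chromatin, and middle S replication in brighter, more condensed fibres, at the scale of a few hundred nanometres.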